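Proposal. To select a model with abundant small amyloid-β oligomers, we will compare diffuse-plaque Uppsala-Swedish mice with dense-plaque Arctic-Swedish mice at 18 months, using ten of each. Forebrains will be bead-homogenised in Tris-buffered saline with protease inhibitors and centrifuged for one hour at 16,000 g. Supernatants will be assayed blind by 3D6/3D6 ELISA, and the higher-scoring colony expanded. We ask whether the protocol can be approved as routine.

Review. A clarification step is being trusted to deliver a particular size class. Such steps sort by how material behaves, and their nominal setting guarantees little about what comes through. Plankton samplers meet this when a fibrous prefilter removes cells far smaller than its rating, probably by catching them within its thickness.

Your centrifuge is an equally uncertain sieve, though the danger includes what it lets pass. Compact cores should mostly sediment, but fragments of diffuse plaque probably remain suspended, and this ELISA counts large aggregates along with small ones. You would be likely to expand the Uppsala-Swedish colony for a property that it lacks.

For these aged lines, the ranking depends on the force. Uppsala-Swedish scores higher after 16,000 g, despite less total Aβ, and lower after 100,000 g. Plaque compactness and spin must therefore enter the decision together. Split every supernatant, take one portion to 100,000 g, and assay both in dilution series. Report the share lost, 1 − C100/C16, where C is the concentration after each spin. Choose the colony on the 100,000 g result, which should favour Arctic-Swedish.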